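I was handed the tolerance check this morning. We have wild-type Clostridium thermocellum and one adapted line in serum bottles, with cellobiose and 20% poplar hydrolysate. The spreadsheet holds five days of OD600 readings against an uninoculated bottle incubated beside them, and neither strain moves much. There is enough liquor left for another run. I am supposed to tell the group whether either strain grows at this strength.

The natural first move is to plot those readings and call both strains inhibited. But either strain might lighten the hydrolysate while the sterile bottle stays dark. This species can do that enough to give negative readings, so modest growth could cancel out. I will mark the existing result as unresolved.

I need each bottle's own background. In a replicated repeat, I will sample at inoculation and daily, read against water, spin, and promptly read the supernatant with the same cuvette and dilution. Whole-culture OD minus supernatant OD gives cell OD, and a rise beyond replicate noise counts as growth. Sterile medium will get the same treatment to expose precipitates, and hydrolysate-free bottles will test my inocula.

The size of the fading is poorly known, and I have not validated this subtraction in our liquor, so I will check it against washed-pellet protein, especially in flat cultures. If both measures stay level, I will report no growth for the days observed, remembering that lags can last around 200 hours.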